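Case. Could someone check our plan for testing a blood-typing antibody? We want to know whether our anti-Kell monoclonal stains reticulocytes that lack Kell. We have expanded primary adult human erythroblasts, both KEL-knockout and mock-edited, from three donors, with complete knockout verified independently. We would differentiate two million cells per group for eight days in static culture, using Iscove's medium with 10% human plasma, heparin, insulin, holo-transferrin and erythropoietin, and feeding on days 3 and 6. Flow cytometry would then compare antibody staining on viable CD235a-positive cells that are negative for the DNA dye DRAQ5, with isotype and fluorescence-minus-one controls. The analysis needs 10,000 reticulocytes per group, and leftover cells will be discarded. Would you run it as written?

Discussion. The outcome you are presumably hoping for is bright mock-edited cells and knockout cells at background, so I looked for ways that pattern, or its opposite, could mislead you.

A dead antibody would leave the knockouts blank, but it would leave the mock cells blank too. The same applies if your clone recognizes a Kell variant that these donors lack. In either case the matched comparison would expose the problem, and you would not mistake it for specificity.

Staining of the knockouts could come from unedited cells, but you have independently verified complete knockout. Could they acquire antigen from the plasma? That happens with Lewis antigens, but Kell is, as a matter of known biology, a transmembrane protein made by the cell itself, so meaningful uptake is unlikely. Protein made before editing should be heavily diluted by expansion and subsequent divisions. Dead cells and general stickiness are addressed by your viability gate and isotype control, while the fluorescence-minus-one control handles spillover.

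Could you end up comparing different cell stages? People who naturally lack Kell make essentially normal red cells, so I would not expect a maturation block. Your CD235a-positive, DRAQ5-negative gate also excludes both erythroblasts and expelled nuclei, keeping the comparison on enucleated cells even if their proportions differ.

That leaves yield. Static culture in this medium can give incomplete enucleation, and reticulocytes become fragile with time, which would matter if you needed a large purified product. You need only 10,000 from two million starting cells, or half a percent before allowing for any proliferation. Even with no net growth, 10% enucleation and half the cells lost in handling, you would have 100,000, enough for the test and control tubes. Primary adult erythroblasts usually do better than that in eight days, and since the leftovers are discarded, improving yield or purity would gain you nothing.

I am fairly confident that this will answer your question. Yes, I would run it as written.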